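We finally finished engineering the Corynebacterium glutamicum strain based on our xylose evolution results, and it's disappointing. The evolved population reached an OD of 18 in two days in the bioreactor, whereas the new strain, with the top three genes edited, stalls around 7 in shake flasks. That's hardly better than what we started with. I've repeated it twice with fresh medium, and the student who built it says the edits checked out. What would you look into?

I'd look first at the flasks, because an OD of 7 there can't be compared with 18 in a bioreactor. Without pH control and good aeration, C. glutamicum accumulates organic acids and can stall regardless of genotype.

Run the parent, engineered strain and evolved population side by side in triplicate, from matched precultures. Use 50 mL in 500 mL baffled flasks at 30 °C with vigorous shaking, in CGXII with 42 g/L MOPS at pH 7, including biotin and protocatechuate. Match the reactor's xylose concentration, and follow growth rate, pH and residual xylose.

If the evolved population also stalls, the conditions are limiting. Low pH with leftover sugar calls for better buffering or aeration, while exhausted xylose means you need more carbon, especially if the reactor was fed. Checking any leftover spent medium could tell you today.

If the population clearly wins, the reconstruction is probably incomplete. The top three mutations may come from different lineages, or you may have missed a promoter change, an amplification or a change in any xylose plasmid. If any edit is a deletion standing in for an evolved allele, build the exact change, since even an early stop or frameshift may retain useful activity that a deletion removes. Test about a dozen isolates, sequence the best two or three, and rebuild from a genotype that actually occurs. The best isolate could also serve as your working strain.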